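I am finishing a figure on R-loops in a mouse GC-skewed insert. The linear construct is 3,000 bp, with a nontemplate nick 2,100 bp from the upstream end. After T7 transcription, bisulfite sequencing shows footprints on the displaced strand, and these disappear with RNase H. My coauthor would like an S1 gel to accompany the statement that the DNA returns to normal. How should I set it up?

Hold that statement for now. A nicked, displaced strand can pair with itself, so a vanished footprint does not prove reannealing. RNase H may leave the template uncovered and make S1 cut more.

Check the flap's predicted folding and confirm essentially complete nicking. Use an S1 concentration that barely cleaves the nicked, untranscribed construct. Then cross nicking and transcription with four treatments: buffer, either enzyme alone, and both added at once. Simultaneous addition matters most, since nobody knows how long the gaps last.

If gaps form, a native gel should show a crisp 2,100 bp fragment and a smear at 3,000 − 2,100 minus the hybrid length, or roughly 700–800 bp. These should be prominent only with nicking, transcription and both enzymes. Much of the construct will remain uncut.

Show separately that RNase H abolishes the S9.6 supershift. If it does and those fragments appear, report hybrid removal with incomplete duplex recovery. The effect is documented for just one region, and your flap could reanneal if it folds poorly.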